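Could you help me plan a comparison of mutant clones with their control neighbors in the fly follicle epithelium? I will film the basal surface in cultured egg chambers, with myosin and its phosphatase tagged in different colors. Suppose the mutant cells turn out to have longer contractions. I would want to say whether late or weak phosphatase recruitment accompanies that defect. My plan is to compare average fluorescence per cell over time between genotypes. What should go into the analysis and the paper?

Build the genotype comparison on measurements at the myosin patch. In normal follicle cells, phosphatase levels there oscillate about a minute behind myosin, yet the average across the basal surface is nearly constant. Two flat averages could therefore conceal a real recruitment defect.

1. Choose a small medial region from the myosin channel, using one rule for both genotypes. You could begin by centering each cell on its centroid, making a time average, and fitting a square within the half-maximum boundary of the strongest medial patch.
2. Keep that square stationary relative to the cell. Read both colors in it and over the full outline, and check whether other square sizes change the comparison.
3. Remove the bleaching trend and scale each trace to its mean. Use the local peak-to-trough change as the relative strength of recruitment.
4. Obtain the period from the first autocorrelation peak away from zero. Obtain the delay by maximizing corr[myosin(t), phosphatase(t + τ)], where positive τ means later phosphatase. Assign no delay to a cell without a local rhythm.
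5. Compare amplitude and delay between clones and controls within each chamber.
6. Check an inert fluorophore in both genotypes, since altered contraction could itself alter brightness. Verify the tag's distribution by antibody staining at several pulse stages.
7. Before normalization, compare the integrated gain in the patch with the integrated loss outside it.

If the data bear it out, you can safely write, "Phosphatase enrichment at the myosin patch is delayed in mutant cells," or "reduced," as appropriate. You can add that the steady control average probably reflects compensating losses elsewhere on the basal surface. Writing "the mutation blocks phosphatase redistribution" would go too far unless step 7 shows a balance in controls and the mutants lack that shift, since a small supply from the cytoplasm is also possible. Make local amplitude and delay the paper's main comparisons.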